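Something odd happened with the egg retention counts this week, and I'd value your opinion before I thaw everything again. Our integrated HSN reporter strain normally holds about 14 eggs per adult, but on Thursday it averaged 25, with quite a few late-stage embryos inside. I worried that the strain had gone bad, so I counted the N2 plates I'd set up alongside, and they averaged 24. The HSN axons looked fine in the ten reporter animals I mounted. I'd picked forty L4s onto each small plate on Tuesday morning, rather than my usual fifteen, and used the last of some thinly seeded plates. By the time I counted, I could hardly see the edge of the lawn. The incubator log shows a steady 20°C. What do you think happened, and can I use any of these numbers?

They almost certainly ran short of food. Forty animals can exhaust a thin lawn in two days, and hungry worms hold their eggs, which explains the late-stage embryos. With N2 equally affected and the axons normal, there's no reason to thaw.

Don't use these counts as baseline data or pool them with earlier ones. Keep them as a record of food limitation, though they can't establish that the strains match when fed.

Repeat with fifteen L4s per well-seeded plate, taken from stocks that haven't recently starved, with N2 alongside. Count at your usual interval after L4, since egg number changes with age, and check that plenty of lawn remains. I'd expect about 14 again.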